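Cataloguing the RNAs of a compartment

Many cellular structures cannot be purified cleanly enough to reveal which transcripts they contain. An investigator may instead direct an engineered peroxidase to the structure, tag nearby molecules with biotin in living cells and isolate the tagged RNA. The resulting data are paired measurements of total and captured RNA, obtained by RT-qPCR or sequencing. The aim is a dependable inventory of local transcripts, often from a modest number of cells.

These data arise when the enzyme, APEX2, uses peroxide to convert a biotin probe into short-lived radicals that attach to neighboring RNA. Probe concentration affects how much RNA is tagged, while probe chemistry affects how local the tagging remains.

The traditional 0.5 mM, borrowed from proteomics, limits RNA recovery. Begin instead with 5 mM biotin-aniline for 30 minutes at 37°C, followed by 10 seconds of 1 mM hydrogen peroxide, immediate quenching and extraction. This raises yield without evident spatial blurring, and the probe itself scarcely affects viability. Biotin-phenol is no substitute: at 5 mM it captures considerably more distant RNA, perhaps because its radicals persist longer. It also gives the strongest protein blot, making blots a misleading guide.

Judge conditions by two RT-qPCR quantities. Yield is the fraction of a resident transcript recovered, and specificity is that fraction divided by the corresponding fraction for a distant transcript. Because the evidence is confined to HEK293T cells, try both concentrations in any new system, retaining the higher when yield improves and specificity is preserved.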